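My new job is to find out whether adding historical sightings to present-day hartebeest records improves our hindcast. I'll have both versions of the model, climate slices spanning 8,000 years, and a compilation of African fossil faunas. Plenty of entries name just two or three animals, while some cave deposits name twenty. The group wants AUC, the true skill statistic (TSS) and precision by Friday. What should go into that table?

A rushed table using only the richest faunas would pass off a change in test sites as a better measure of skill. With Holocene hartebeest, removing poor sites pushes specificity, TSS and AUC down, while precision and sensitivity tend to go up. That is probably because rich sites sit disproportionately in predicted-suitable areas, whether or not they contain hartebeest. Differences between training datasets persist, and those are what I've been asked about.

So I need a series. I'll set each threshold by maximising sensitivity plus specificity on modern data, project once, and put each fossil record in every slice its dates overlap. After scoring everything, I'll repeat with minimums of two, three and so on, aiming for seven species if enough sites remain. I need prevalence on every row too, or someone will credit the model for a precision gain that prevalence alone could produce.

Friday's table will start with the unfiltered row and show both models and their gap at every cutoff. I'll base my verdict on the historical sightings on whether that gap persists.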